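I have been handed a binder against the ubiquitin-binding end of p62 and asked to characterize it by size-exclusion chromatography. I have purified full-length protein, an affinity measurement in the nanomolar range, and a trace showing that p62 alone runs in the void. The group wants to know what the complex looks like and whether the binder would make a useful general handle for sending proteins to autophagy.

My instinct says that the epitope is far from PB1, so the polymer will survive. I cannot rely on that. A UBA nanobody can take p62 oligomers apart, making the bound protein elute later despite its extra mass. The precedent is a single binder, so I have to measure mine.

I need two landmarks, wild type and the assembly-defective K7A/D69A mutant. I will titrate binder past one per subunit, with the free concentration well above the Kd, and run it alone too. I will keep everything from the void to the free binder, looking hardest at and just before the mutant's position. Gels must show that the missing p62 reappears there at full length. Negative-stain particle counts will provide an independent check.

If assembly is lost, I should not promise a general handle. The cargo would have to cluster the LC3-interacting motifs itself, which organelles or dense assemblies may manage and soluble proteins probably will not. I will compare those reporter classes against a direct p62 fusion before recommending anything.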